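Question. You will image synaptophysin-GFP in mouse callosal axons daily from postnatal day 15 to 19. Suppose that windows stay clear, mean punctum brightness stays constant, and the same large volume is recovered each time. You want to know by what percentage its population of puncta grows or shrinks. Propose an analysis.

Model answer. Bleaching is the obvious worry, but constant brightness means that fading will not imitate loss.

Comparing snapshots raises another issue, since objects that merely change place can be mistaken for departures and arrivals. Developing puncta, large ones included, move, split and merge in minutes, so daily matching inflates turnover, and following individuals requires rapid movies.

That error matters only if gains and losses are wanted separately, and this question asks for their difference. A relocation within the volume adds one to each and cancels, while a split or merger really does alter the number of puncta.

Ordinary daily stacks therefore suffice. Count puncta in 3D with fixed settings, divide by volume to obtain density D, and report 100 × (D₂ − D₁)/D₁ for each field as net change.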